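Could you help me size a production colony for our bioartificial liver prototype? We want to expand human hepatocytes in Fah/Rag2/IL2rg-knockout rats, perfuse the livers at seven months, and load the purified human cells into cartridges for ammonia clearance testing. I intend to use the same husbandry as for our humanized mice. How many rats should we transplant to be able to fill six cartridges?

Your yield arises from controlled liver injury: lowering NTBC damages host hepatocytes, and human cells replace them over months, provided the rat lives. Mouse husbandry, with full withdrawal and rescue after weight loss, loses about two thirds of rats by month five even at a 10% threshold. Weight may be a poor warning, judging from an unmeasured mismatch with liver enzymes in dying rats.

Build production around this regimen:

- Give 30 mg/kg retrorsine intraperitoneally a fortnight before surgery.
- A week later, begin alternating seven days of drinking water containing 0.2 mg/L NTBC with four days at 5 mg/L.
- Transplant 2.5 million cells through the portal vein and continue cycling.

Most rats then reach five months, though the credit can't yet be divided among the components. Successful grafts are about 30% human at seven months.

Those expectations rest on one line. Check tolerability in yours for two months without grafts, using daily weights, ALT and AST after each phase, and humane rescue limits. Then transplant a small batch, and divide your six-cartridge cell requirement by its viable human yield per rat transplanted, counting deaths and failed grafts. Order that many rats.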